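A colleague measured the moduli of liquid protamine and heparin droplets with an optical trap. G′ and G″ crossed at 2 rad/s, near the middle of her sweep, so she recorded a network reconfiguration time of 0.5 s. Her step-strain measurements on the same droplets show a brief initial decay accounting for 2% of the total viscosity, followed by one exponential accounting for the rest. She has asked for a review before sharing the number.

Compare the fast and slow contributions to viscosity first. When their ratio exceeds roughly one quarter, the inverse crossover can reflect conformational motion, and both moduli need a two-mode Maxwell fit to recover the slower network time.

Here the step-strain data put that ratio at 2/98, or about 0.02. The slow mode therefore controls the crossing, and the initial decay shifts it by only a few percent. Her ordinary calculation, 1/(2 rad/s) = 0.5 s, is sound. She can share it with its measurement uncertainty.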